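"Both strains carry the tag, so it cancels." This reading fails in fission yeast, where tagging a wall-building enzyme partly repairs the off-centre division of cells lacking the anchor Pxl1. Normal cells need no repair, so Pxl1's importance is underestimated.

Nor is an end automatically safe. A dye on one end of a Cas13 guide RNA improves RNA imaging, but on the protein-binding end it can abolish it, probably through disturbed folding or recognition. In each case, a label's effect depends on its context.

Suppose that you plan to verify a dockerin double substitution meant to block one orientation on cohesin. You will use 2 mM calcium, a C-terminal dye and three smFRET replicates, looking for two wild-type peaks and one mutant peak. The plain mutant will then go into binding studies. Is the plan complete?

Here too, a shared label is trusted across different contexts.

| Earlier case | Dockerin counterpart |
|---|---|
| Dye at either guide end | One dye in two orientations |
| Tagged normal yeast | Labelled wild type with both peaks |
| Mutant defect understated | Mutation's effect possibly overstated |

A terminal dye can selectively destabilise one orientation, so a weak mutation passes for a knockout although that orientation remains the majority without dye. Complete the plan as follows.

- Measure labelled and unlabelled mutant by an independent method, such as single-molecule pulling.
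- Convert each targeted fraction f to odds, f/(1−f), and compare them to quantify dye bias.
- Use the unlabelled mutant's fraction for the binding studies.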